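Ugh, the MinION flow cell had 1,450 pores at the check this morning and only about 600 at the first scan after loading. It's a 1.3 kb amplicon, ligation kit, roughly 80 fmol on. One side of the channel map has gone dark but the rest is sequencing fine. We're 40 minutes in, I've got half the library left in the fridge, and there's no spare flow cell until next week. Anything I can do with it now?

That sounds most like an air bubble introduced during priming or loading. A solid dark patch points to something physical, whereas contaminants or underloading would affect the whole array. Pores that have touched air are permanently lost, but 600 is usually plenty for a 1.3 kb amplicon, so I'd leave it running.

Lift the light shield, if fitted, and look at the sensor array with the ports closed. A bubble over the dark side settles it, although one that has passed through can leave the same damage. Don't try to chase it out, since dragging it across the array will kill good pores. If you see nothing and the dark region has a perfectly straight edge, poor contact with the device is the other possibility. In that case it's worth stopping, reseating the flow cell and restarting, with the library still on board.

Next, check occupancy in the surviving channels. If roughly 70% or more of the active pores are sequencing, extra library won't help, and 80 fmol is a reasonable load. If many are sitting empty, top up with some of your reserve in fresh sequencing buffer and library beads. Otherwise, keep it in the fridge, where it should be fine until next week.

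Use the next hour's passed read count to project your yield, allowing for a gradual decline. You could well get a few million reads over 24 to 48 hours. If output fades before you have enough and many pores show as unavailable, pause, do a nuclease wash with the wash kit for an hour, then reprime and load the remainder. That recovers blocked pores, though it won't revive the damaged side. If you're down to very few pores, save the library for the new cell and pool the runs.

Before any reload, draw back 20 to 30 µl from the priming port by turning the P1000 dial, and leave a little liquid in the tip when you prime.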